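Watch stimulated horse blood for half an hour, and you might decide that its neutrophils produce a feeble oxidative burst. That window comfortably covers the peak reported for pigs or deer, but the horse signal takes nearly an hour to crest. Nobody knows why, and protocol differences may contribute. What carries over to other fields is that borrowing a faster system's stopwatch turns a difference in speed into an apparent difference in size.

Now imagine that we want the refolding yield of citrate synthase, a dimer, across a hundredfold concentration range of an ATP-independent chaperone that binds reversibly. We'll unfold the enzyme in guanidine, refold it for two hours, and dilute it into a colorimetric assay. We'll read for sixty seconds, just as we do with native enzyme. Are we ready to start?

Think of native enzyme as the pig, and ask which sample might be the horse. I'd pick the one with the most chaperone, because of what happens with GAPDH and trigger factor. There, subunits can be practically folded while bound, but recapture after dilution keeps them from assembling promptly. The lag can run beyond ten minutes, and initial rates fall further short with every increase in chaperone. If our pair behaves that way, we'll blame folding for a delay in assembly.

We don't yet know that it does, so test the top concentration first. Read every 10–15 seconds for 30–60 minutes, with sufficient substrate, and look for upward curvature. An assembly lag should shorten when you raise enzyme and chaperone together, and should be much briefer than refolding from guanidine. Then record the whole series well past any lag, and calculate yields from each curve's steepest linear stretch, corrected for the blank and compared with equal native enzyme.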